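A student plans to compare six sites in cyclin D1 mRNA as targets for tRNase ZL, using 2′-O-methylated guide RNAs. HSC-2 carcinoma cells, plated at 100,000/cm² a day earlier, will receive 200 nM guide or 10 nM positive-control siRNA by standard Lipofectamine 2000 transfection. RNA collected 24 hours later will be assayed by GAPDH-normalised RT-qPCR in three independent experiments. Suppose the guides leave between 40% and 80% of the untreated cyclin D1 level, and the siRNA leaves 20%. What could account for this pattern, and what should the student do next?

Each guide must pair with cyclin D1 mRNA and form a structure resembling a tRNA precursor, which tRNase ZL then cleaves. Sites differ in how much they are hidden by RNA folding or bound proteins, and the resulting complexes differ in stability and in how well the enzyme recognises them. A spread of 20–60% knockdown is therefore unsurprising. The siRNA's 80% knockdown shows that delivery and detection work. Its greater potency at a twentieth of the concentration is reasonable because it uses a different, highly efficient enzyme, Argonaute 2.

Since the reference cells are untreated, could Lipofectamine stress be lowering cyclin D1? All six guides are delivered with the same reagent at the same oligonucleotide concentration, so any such effect should be shared. The weakest guide leaves 80%, which suggests that the shared effect is at most about 20%. That guide may be inactive, but the reagent cannot explain why another leaves only half as much mRNA. Provided the differences hold across the three experiments, the choice of best sites is unaffected.

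Lower mRNA does not by itself identify the enzyme responsible, since a guide could also act through antisense binding. That is the natural question for the follow-up.

The pattern is best explained by site-dependent differences in guide effectiveness. The student should take the best two guides into a dose-response experiment, with a mismatched guide as the specificity control, and test whether cyclin D1 protein falls and cells accumulate in G1. Depleting tRNase ZL should then weaken the guides' effect while sparing that of the siRNA if they work by the intended mechanism.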